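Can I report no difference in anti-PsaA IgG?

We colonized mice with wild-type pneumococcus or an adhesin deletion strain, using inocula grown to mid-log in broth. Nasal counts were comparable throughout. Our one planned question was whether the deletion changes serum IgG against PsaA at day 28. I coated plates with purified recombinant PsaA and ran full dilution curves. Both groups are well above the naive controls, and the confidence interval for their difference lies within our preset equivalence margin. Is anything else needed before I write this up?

Best answer: An ELISA detects antibodies only to what is on the plate, and the contents of a bacterial lysate depend on how the cells grew. That matters when carriage sera are tested against whole pneumococcal lysate. Colonizing bacteria live in aggregates and biofilms, so mid-log broth lysate can understate the response and conceal a difference between groups. With that kind of assay, you would also coat with biofilm lysate from a good biofilm former before trusting a negative finding.

Your wells, however, contain a set amount of purified PsaA, and your question concerns that protein alone. There is no mixture of coating antigens for growth conditions to shift. Growing the inoculum in broth has no bearing on what you put in the wells, and adding lysates would answer a different question.

Go ahead with the write-up. Show individual titers, naive controls, nasal counts, and the group difference with its interval and your margin. State that day-28 anti-PsaA IgG was equivalent within that margin, and keep the claim specific to PsaA.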